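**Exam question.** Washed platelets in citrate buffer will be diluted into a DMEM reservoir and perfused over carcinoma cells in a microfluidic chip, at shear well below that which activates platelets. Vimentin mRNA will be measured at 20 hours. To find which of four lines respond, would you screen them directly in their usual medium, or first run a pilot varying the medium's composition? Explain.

**Model answer.** Mechanical activation is the natural concern, but the stated shear is too low.

What matters is the wait between leaving a stabilizing buffer and meeting the target. A responsive agent may discharge during that interval if its surroundings allow, so that the target receives a diminished signal.

In this chip, platelets wait in about 1.8 mM calcium. In static wells such medium can blunt EMT gene induction, probably through early activation. The same is plausible under flow, and a direct screen could give false negatives.

Run the pilot, using EGTA added to the reservoir immediately before the platelets. Limited evidence from static culture shows enhancement at 2 mM but near-total loss above 3 mM, so compare 0, 1, 1.5, 2, 2.5 and 3.5 mM. Include buffer and TGF-β channels. Adopt a dose only if it increases platelet induction, leaves those controls unchanged and keeps every line attached under flow.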